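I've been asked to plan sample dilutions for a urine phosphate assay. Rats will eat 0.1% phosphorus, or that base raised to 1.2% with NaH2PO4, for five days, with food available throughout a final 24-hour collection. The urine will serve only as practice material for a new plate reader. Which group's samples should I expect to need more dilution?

Fasting could shrink the difference, but these rats keep their food. I do notice that the supplement changes several things together, which invites crediting the wrong one. A ubiquitin-carrying protein, for instance, can look catalytic in an omission test even when it cannot carry anything.

This salt adds acid too, which may explain why intestinal uptake can rise when such diets are introduced suddenly or fed for only a few hours daily, though labs disagree. To attribute that rise to phosphate, I'd check against a pH-matched monobasic and dibasic blend.

But that error needs a claim about cause, and practice samples support none. Any extra excretion due to acid is simply more phosphate to measure. I'll keep the diets, expect far more phosphate in the supplemented rats' urine, and dilute it further to fit the standard curve.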